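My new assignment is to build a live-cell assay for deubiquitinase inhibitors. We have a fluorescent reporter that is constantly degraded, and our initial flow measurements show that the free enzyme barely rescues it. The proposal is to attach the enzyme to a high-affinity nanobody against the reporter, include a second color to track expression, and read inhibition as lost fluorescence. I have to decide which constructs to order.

I need fluorescence to depend on catalysis. A tightly attached enzyme can stabilize its reporter even when dead, exceeding the nanobody-only signal and concealing good inhibitors. So I will order weakened binders with one interface substitution each, starting with R35Q if we use vhhGFP4.

Each gets three versions, carrying active enzyme, dead enzyme or none. Comparing at equal expression, I will keep the binder that best separates active from dead while staying bright, then challenge it with a validated inhibitor. This is established for few enzymes, so that comparison decides whether ours qualifies.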